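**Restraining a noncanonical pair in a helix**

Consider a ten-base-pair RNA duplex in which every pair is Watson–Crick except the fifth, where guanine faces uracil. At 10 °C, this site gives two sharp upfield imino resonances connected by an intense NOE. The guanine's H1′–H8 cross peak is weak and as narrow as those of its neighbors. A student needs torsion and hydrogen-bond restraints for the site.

This pattern arises from an ordinary wobble pair. Both imino protons bond to carbonyl oxygens, which places their resonances upfield, and their proximity produces the intense NOE between them. An anti guanine holds H8 about 3.7 Å from H1′, making that cross peak weak.

Similar observations deserve suspicion when guanine faces another guanine. Those bases can alternate between syn–anti and anti–syn, broadening the strong syn NOE until both appear anti, while one visible imino is merely exposed. Such a site calls for trapping with N1-methylguanosine and measuring C8 shifts. Here, however, the partner is uracil, so there is no second guanine with which to trade roles. The narrow lines agree with a single geometry.

The student should proceed conventionally. Calibrate NOEs at a short mixing time against cytosine H5–H6, using r = r(ref) × [I(ref)/I]^(1/6), with r(ref) near 2.45 Å. Restrain the guanine to anti. Add bonds from its imino to uracil O2 and from the uracil imino to guanine O6, then refine and inspect violations. No methylated sample is needed.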